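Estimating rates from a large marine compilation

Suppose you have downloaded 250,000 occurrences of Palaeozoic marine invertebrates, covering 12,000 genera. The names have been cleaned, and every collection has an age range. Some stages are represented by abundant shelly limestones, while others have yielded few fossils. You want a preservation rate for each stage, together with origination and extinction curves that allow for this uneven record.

A preservation curve taken from one smooth-looking run may merely show where that chain got stuck. Data this large need PyRate's Gibbs sampler, and adding Gamma heterogeneity among lineages (-mG) can leave replicates stable at very different rates. How often this happens is unknown. Omit -mG, and Gibbs estimates closely match those of the slower Metropolis-Hastings sampler.

Prepare ten age-randomised replicates, with one age per collection and occurrences extending past both ends of the interval. Choose a preservation model using -PPmodeltest and set -pP 1.5 0. Run 10 million iterations, discard 10%, and continue until all effective sample sizes exceed 200.

Next, plot every replicate's preservation rates together. If they diverge widely, run independent chains on identical ages, since pooling would pass off nonconvergence as dating error. Confirm on a subset that the two samplers agree.

For sharper diversification rates, pass mean times from -ginput to LiteRate, beginning with 200 million iterations, and pool converged replicates after burn-in. Always disclose that the model ignores preservation differences among lineages.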